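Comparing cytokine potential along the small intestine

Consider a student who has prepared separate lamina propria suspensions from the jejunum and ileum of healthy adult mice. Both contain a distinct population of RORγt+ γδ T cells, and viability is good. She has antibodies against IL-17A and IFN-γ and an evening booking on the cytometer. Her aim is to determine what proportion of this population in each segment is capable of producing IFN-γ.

Her result depends most on priming with IL-23. Capable cells remain almost entirely IFN-γ-negative after PMA/ionomycin or anti-CD3 alone. IL-12 brings out a similar frequency of IFN-γ single producers to IL-23 but fewer cells expressing both cytokines, so it distorts both the size and the makeup of the response.

She should culture each suspension in complete medium at 37°C with 40 ng/mL mouse IL-23. Only after 3 hours does she add monensin (1 µL/mL GolgiStop), together with 50 ng/mL PMA and 750 ng/mL ionomycin. Another 3.5 hours later, she washes in cold PBS and stains for viability, surface markers, RORγt and both cytokines.

For each segment, she sums the IFN-γ single and double producer percentages among live RORγt+ γδ T cells and subtracts the monensin-only background. Her report gives both subsets and the stimulus. An unprimed, stimulated well should be nearly negative. If the primed well is too, she checks IL-23 activity and Tbet. The margin over IL-12 is not firmly established, and parallel wells primed with 20 ng/mL IL-12 let her measure it.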